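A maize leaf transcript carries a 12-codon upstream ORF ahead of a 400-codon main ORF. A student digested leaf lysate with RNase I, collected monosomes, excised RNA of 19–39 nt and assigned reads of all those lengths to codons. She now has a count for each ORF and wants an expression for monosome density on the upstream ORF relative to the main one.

A ribosome protects roughly 21–25 nt when its A-site is vacant and 28–36 nt when it is filled. Counts thus scale with density × codons × fraction recovered. A 27–36 nt slice can make that fraction smaller on a short uORF, because short footprints may concentrate near starts. Labs disagree on this enrichment, which plotting reads by length lets you check.

Her slice spanned 19–39 nt and kept both classes, so no size-window correction arises. The ordinary expression holds:

Relative density = (uORF reads ÷ 12) ÷ (main-ORF reads ÷ 400).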